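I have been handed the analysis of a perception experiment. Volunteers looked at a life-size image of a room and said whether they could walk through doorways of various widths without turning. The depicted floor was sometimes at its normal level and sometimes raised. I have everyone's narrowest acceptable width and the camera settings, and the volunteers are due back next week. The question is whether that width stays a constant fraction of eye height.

Camera height minus floor rise won't necessarily give me the eye height they experienced. Perceived eye level can sit far from the vanishing point and climb with the floor. I'll have everyone set a line to their apparent eye level in each scene, viewed as before, and average six to ten settings. Subjective eye height is the line's on-screen height above that scene's doorway base, times simulated doorway distance, divided by screen distance. I'll report width over this height beside the geometric ratio, comparing both across floors, since evidence for subjective scaling is thin.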